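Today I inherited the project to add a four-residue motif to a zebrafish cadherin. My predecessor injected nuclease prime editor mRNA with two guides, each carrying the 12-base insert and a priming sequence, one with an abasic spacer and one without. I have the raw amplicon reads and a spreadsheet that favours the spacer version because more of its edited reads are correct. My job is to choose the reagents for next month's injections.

Before trusting that ranking, I need to change the denominator. The spreadsheet reports precision, meaning exact reads among edited reads. Blocking scaffold copying with an abasic spacer can raise that figure just by shrinking the edited pool. In fish embryos it doesn't detectably add exact alleles, despite its usefulness in cultured human cells. I'll recalculate each embryo as exact reads over total reads, unedited ones included, and I expect similar yields.

The larger problem is that both guides lack a homology arm. Adding one could multiply yield severalfold, probably by guiding the junction that end joining tends to spoil. My new extension will begin with 13 nt complementary to the PAM-containing strand just past the cut, continue with the insert's reverse complement, and end in a 12-nt primer-binding site.

I'll order it end-protected, try ribonucleoprotein first given the insert length, and incubate at 32°C. Evidence for the arm comes from few targets, so I'll compare old and new designs in about ten individual embryos each before raising any fish.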